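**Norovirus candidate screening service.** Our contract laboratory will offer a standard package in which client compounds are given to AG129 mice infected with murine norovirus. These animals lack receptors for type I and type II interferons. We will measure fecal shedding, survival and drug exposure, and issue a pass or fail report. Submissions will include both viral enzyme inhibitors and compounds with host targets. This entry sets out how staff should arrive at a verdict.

1. Flag host-directed compounds, which may lose activity in this strain. Trifluoperazine does against dengue, and my own suspicion is that it needs interferon signaling.
2. Before dosing, test flagged compounds against vehicle in AG129 and wild-type macrophages, because mouse results alone cannot expose that loss.
3. Compare viral RNA and titer within each strain. Confirm viability and replication to exclude artifacts.
4. If AG129 cells respond, report an adequately exposed mouse failure as "fail."
5. If only wild-type cells respond, report "unresolved" and schedule an interferon-competent test.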